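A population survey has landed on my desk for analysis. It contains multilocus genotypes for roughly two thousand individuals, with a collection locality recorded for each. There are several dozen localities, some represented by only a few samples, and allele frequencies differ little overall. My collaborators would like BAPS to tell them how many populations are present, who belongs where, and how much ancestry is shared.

Before queuing anything, I should decide how I'd recognize a failed search. Finding a stable cluster count well under the allowed maximum won't do. In BAPS, that maximum also governs how finely the sample can be split when the search begins. With this many individuals, small groups that differ only faintly can be lumped from the beginning, and each rerun can lump them again.

I need a good solution obtained by an easier route, so this is my order of work.

1. I cluster localities as intact groups, beginning with ten runs at a maximum of 30. There are far fewer arrangements to explore.
2. I write down the highest log marginal likelihood as my reference. This solution assigns every individual, so the true individual-level optimum cannot score less. The comparison requires unchanged individuals, loci and likelihood model.
3. I run replicated individual clustering. With a uniform prior, its odds against the reference partition are exp(individual logML − reference logML). If it scores lower, I reject it as the optimum, however often it recurs.
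4. I lift the maximum in big jumps, such as 100, 300, 500 and 800. This is where the computing time should go. I don't expect hundreds of populations; I want a fine start. I finish only when the reference is equalled or exceeded and the score no longer climbs. These numbers rest on limited experience with BAPS 5, so I may need others.
5. Where the software permits, I also launch an individual search from the locality solution.
6. I retain the best-scoring partition, compare who goes where under each route, and only afterwards estimate admixture. My report lists the maxima and both sets of scores.

Should localities turn out to be thorough mixtures, the reference will say little, and step 4 must carry the analysis. I'll also screen small clusters for relatives, and I won't claim that no better partition exists.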